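Read hastily, a low rate on cellulose says that a sugar-chain-splicing enzyme prefers soluble substrates. But the enzyme probably spends much of its time stuck to the fibres. Plenty of albumin raises its activity there while barely changing activity in solution.

My other reading concerned lead extraction on DNA-coated beads. Good recovery looks like recognition, yet in dilute buffer the backbone and support hold several metals regardless of sequence. Magnesium helps, probably by occupying those sites. Both methods can mistake incidental binding for the property under test.

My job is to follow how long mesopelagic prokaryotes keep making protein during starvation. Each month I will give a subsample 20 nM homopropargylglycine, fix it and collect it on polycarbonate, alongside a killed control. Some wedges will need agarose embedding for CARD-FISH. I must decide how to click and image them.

I too could be putting a dissolved reagent against a solid that I think of as scenery. With enough surface, individually trivial attractions retain a substantial amount. Agarose would be my cellulose or beads, and dye my enzyme or lead. As with lead, the retained material would be measured. Embedding first does roughly double background, although dye retention is only a possible explanation. Dimming cells would sink below threshold, and I would date their shutdown too early.

Those methods need their solids present, so they resort to blocking. I can postpone mine. I will click bare wedges for 30 minutes in darkness with 5–10 µM picolyl azide, having learned separately that standard azide detects about half as many cells. After three washes and drying, I will embed in 0.1% agarose and hybridise, checking cell and signal retention in a pilot. For imaging, I will dry each wedge face down on a slide coated with 3% gelatine and peel it away, which lowers background about threefold.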